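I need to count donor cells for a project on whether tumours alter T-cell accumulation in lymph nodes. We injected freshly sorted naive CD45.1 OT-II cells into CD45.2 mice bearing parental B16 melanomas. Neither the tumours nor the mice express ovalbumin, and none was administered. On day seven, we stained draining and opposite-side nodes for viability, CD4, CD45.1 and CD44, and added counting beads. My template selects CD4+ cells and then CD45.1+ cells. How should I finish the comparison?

Your template is suitable. Selecting CD4 first becomes a problem when activated, tumour-specific donors sit in tissue with persistent antigen. There, a substantial CD4-negative, granzyme-rich population can appear, and donors must be defined by their congenic marker before any split by CD4. Your OT-II cells went in naive and have no ovalbumin to recognise, so they should remain CD4-positive despite spending a week in a tumour-bearing host.

Go ahead with live singlets, CD4 and then CD45.1, using a mouse that received no cells to set the donor boundary. Apply the same gates to both nodes.

Calculate donors per node as donor events divided by bead events, multiplied by the number of beads added, and divided by the fraction of the node suspension that you stained. Compare draining and opposite nodes as pairs within each mouse.

Also give donors as a percentage of all CD4 T cells, since an enlarged draining node may simply hold more lymphocytes of every kind. Use CD44 to describe whether the donors have kept their naive phenotype.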